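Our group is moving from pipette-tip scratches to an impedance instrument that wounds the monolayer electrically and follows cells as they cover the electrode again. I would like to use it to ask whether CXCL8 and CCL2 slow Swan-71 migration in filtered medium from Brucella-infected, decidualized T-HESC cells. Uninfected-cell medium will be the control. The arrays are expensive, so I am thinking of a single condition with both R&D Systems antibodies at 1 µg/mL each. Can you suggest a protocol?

Spend the extra wells on a lower dose and on antibody in the control medium. In conventional scratches with your materials, the pair restores closure at 0.5 µg/mL each. At your proposed dose it gives no rescue and slows the control. The likeliest reason is that the cells require some chemokine even though an excess hinders them. This was established with scratches, so confirm the best dose on your electrodes as follows.

1. Prepare the pair at 0.5 and at 1 µg/mL each, and prepare each antibody alone at those two concentrations. If arrays run short, do the pairs first, because a single antibody can fail where both together work.

2. Make every condition in both conditioned media. Include wells without antibody, plus isotypes at 0.5, 1 and 2 µg/mL to match each total.

3. Preincubate the mixtures for 1 hour, apply them to confluent monolayers and wound the cells. Keep the antibodies in throughout the recording.

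4. Choose a time when the signal from the unblocked control is still rising. A small electrode can be covered well before 18 hours, and a plateau lets slower wells catch up.

5. Express recovery at that time relative to antibody-free control medium. Two overlapping traces from antibody-treated wells do not show rescue if both lag behind that reference.

6. Examine the isotypes. If they delay recovery too, change the reagent. An inert isotype does not prove that chemokine loss caused any slowing, since it may lack a harmful ingredient present in the specific antibodies.

7. Select the dose. Keep 1 µg/mL each if it fully rescues without boosting the control. If neither dose rescues and the control is unaffected, extend the range. If the higher dose rescues less, or delays the control without rescuing, titrate down and use the dose that brings treated wells back to the unblocked reference.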